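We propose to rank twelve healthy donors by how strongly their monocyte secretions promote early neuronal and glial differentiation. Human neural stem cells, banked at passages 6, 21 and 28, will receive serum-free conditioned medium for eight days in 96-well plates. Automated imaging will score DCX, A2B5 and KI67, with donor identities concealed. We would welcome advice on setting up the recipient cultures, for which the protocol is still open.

Reviewer's comment: This design uses living cells as a measuring instrument, and leaves their sensitivity unspecified. How far cells respond depends partly on what they are kept in and how long they have been grown. Where those conditions suppress a response, strong and weak samples read alike.

Here the samples are the donors' secretions. Unresponsive recipients would push every differentiation score towards baseline, leaving you to rank noise. KI67 could still fall, giving false reassurance that the screen was working.

The settings that matter cannot be deduced, as the mechanism is unknown. Exploratory evidence, limited to one line, indicates that Neurobasal/B27 can hide the DCX and A2B5 increases while leaving the proliferation response in place. Extended passaging can also remove the A2B5 increase, which makes your two later banks poor choices for a glial ranking.

Please specify the passage 6 bank, and budget enough vials to assay every donor below passage 10. Start with KnockOut DMEM/F-12 plus 2% B27. Before committing the donor samples, compare it with a second base using a single conditioned batch at 5%, 12.5% and 25%, each with a matched cell-free control. Choose the base on replicate variability and its response to a known differentiation inducer, and score no donor as inactive until that inducer works.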